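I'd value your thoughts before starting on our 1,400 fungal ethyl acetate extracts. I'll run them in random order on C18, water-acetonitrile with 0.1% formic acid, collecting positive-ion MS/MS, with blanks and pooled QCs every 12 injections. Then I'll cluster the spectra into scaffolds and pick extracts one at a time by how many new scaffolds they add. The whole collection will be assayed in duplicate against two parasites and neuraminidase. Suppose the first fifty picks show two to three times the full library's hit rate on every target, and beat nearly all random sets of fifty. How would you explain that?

Let me start with what the algorithm rewards. Its first pick is the extract with the most scaffolds, and each later pick is whichever adds the most unseen chemistry. Fungal collections usually contain many sparse extracts and many near-duplicates, so your fifty will be unusually rich and unlike one another. An extract carrying more kinds of metabolite has more chances of containing something active, whatever the target.

I do wonder about using only positive mode, since you'll miss some acidic and poorly ionizing compounds. Could that account for the result? Ethyl acetate extracts are full of alkaloids, peptides, polyketides and terpenoids, many of which give good protonated or adduct ions with formic acid, so you should get a broad view. More to the point, the assays respond to the whole extract regardless of what ionizes. Overlooking chemistry would tend to make you pass over good extracts and weaken the enrichment. Negative mode might reshuffle some picks, but it wouldn't undo the hit rates you measured, so I wouldn't change the method.

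Luck is a poor explanation too, because the picks were made without activity data and beat nearly all random sets of the same size on three targets.

So I'd explain it as the selection working as intended. Scaffold diversity is a useful proxy for the chance of bioactivity, and you've concentrated much of the collection's chemistry into fifty extracts, each more likely to hit.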